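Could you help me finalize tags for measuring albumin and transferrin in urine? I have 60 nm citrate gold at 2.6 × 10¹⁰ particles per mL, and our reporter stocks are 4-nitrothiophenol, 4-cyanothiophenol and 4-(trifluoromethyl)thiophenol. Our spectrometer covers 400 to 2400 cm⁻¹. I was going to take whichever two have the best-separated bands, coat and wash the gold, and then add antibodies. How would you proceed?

Go ahead and choose by band separation. That approach causes trouble when the candidates include electron donors such as methoxy, hydroxy or amino, which leave citrate gold with too little charge to stay dispersed. All three of yours are strongly electron-withdrawing, with Hammett σp values from 0.54 to 0.78, so there is nothing to screen out.

1. Take nitro and cyano. Their bands at 1336 and 2225 cm⁻¹ are far apart, and both fall within your range. Keep trifluoromethyl as a spare, checking for overlap if you ever pair it with nitro.

2. On the day of conjugation, set out three tubes with 1 mL of gold each, one per reporter and one to remain uncoated. Bring them to 2 mM borate, pH 8.5.

3. Give each tag tube 2 µL of its reporter at 2 mM in acetonitrile, for a final concentration of about 4 µM. If you want the antibodies bound covalently, include dithiobis(succinimidyl propionate) at this stage.

4. Vortex all the tubes and rotate them at room temperature for five minutes.

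5. Pellet the gold for ten minutes at about 5,500 rpm, adjusted for your rotor. Remove the liquid and take up each pellet in 1 mL of 2 mM borate.

6. Make the routine batch check. Both tags should be red, free of black sediment, and similar to the uncoated tube in absorbance near 539 nm.

7. Record each tag's Raman spectrum separately to confirm that it contributes little at the other's band.

8. Add the albumin antibody to one tag and the transferrin antibody to the other. Do this promptly if you used the linker, since it hydrolyses in water. Block and wash as you normally would.

You can then combine the tags and build a standard curve for each protein from its own band.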